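Any procedure that captures sequences unequally can make something plentiful look scarce. Take single-cell assays that count RNA with probes. Some probes barely work, possibly because they bind or join poorly, and their genes read low however many cells you examine. The counts reflect the capture as well as the biology.

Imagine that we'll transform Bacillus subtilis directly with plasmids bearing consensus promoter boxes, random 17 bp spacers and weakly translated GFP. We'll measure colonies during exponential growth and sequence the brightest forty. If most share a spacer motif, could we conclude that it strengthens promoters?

We would be interpreting a frequency after a capture step, namely colony formation. Promoters that cells can't carry would be undercounted like poorly probed genes, inflating everything else. Our motif might be common because it makes promoters weak enough to tolerate, and we'd have its effect backwards.

In E. coli, near-optimal libraries can lose most variants despite weak translation, leaving a false maximum and enrichment for dampening motifs. Whether Bacillus does this needs checking. Compare colony yields with suboptimal-spacer and promoterless libraries, replicating assemblies with matched DNA and cells. Sequence several dozen random clones from each, because comparing bright with dim misses enrichment common to both. Then fix the motif in an otherwise random library and measure its effect before calling it strengthening.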